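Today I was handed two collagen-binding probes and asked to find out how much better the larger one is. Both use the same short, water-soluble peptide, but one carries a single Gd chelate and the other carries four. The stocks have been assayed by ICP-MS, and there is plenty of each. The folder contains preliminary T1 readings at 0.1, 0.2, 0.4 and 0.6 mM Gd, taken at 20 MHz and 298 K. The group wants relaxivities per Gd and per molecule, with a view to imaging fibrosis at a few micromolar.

Most people would fit 1/T1 against concentration and compare the two slopes. That assumes each relaxivity is constant. Even a hydrophilic peptide conjugate may self-associate, tumble more slowly and gain relaxivity as concentration rises. A series this narrow could look straight while its top samples inflate the slope. The monomer's r1 might roughly double between tens of micromolar and a few millimolar, enough to halve the tetramer's apparent advantage. The evidence covers few compounds, and the association is inferred from relaxation, so I need to test both of mine.

1. I will prepare each at 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM Gd, provided it stays dissolved.
2. I will calculate r1(c) = [1/T1(c) − 1/T1(buffer)]/c for every tube, using seconds and mM Gd. These separate values, over this wide range, are what will expose any change.
3. I will replicate the blank and the weakest solutions. At the bottom of the range, 1% rate errors become about 5% in r1, and a biased blank produces a false trend proportional to 1/c.
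4. I will plot r1 against log concentration with error bars. If it is flat, I can quote an ordinary slope. If it climbs, I will report the curve, label each value with its concentration and use the dilute plateau. Without a plateau, my lowest reliable value is a probable upper bound.
5. I will multiply the tetramer's dilute value by four and divide by the monomer's, since the dilute end is nearest our intended use.

If the monomer matches or beats the tetramer per Gd, I will suspect association and try to measure a concentrated sample across fields. A hump near 40 MHz would support slowly tumbling assemblies. My report will also say that buffer results do not establish collagen-bound relaxivity or tissue contrast.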